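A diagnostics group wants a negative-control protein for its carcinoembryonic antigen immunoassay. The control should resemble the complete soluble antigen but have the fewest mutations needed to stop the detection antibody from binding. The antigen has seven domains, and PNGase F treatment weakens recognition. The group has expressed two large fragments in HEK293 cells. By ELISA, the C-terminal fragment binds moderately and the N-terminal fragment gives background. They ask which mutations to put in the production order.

The order depends on which glycans the antibody needs in the complete antigen, so consider what produces each reading.

A well gives signal when a suitable glycan is both present and reachable on the construct coating it. Cutting a protein may change either condition, even in the same host cells. A blank fragment therefore does not imply blank domains, and one of them may bind strongly alone. How often this occurs, and by which mechanism, is unsettled. Conversely, a positive fragment may display a glycan that is unnecessary in the whole molecule. Mutating only the C-terminal region could thus yield a negative control that still binds.

The procedure follows from these points.

1. Because negatives cannot exclude their contents, titrate all seven domains beside both fragments and the complete antigen. Keep the antibody's original isotype, and include control antibodies, ideally two per domain.
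2. Because digestion conditions can disturb a protein, compare untreated, mock-incubated, PNGase F-treated and denatured, reduced samples. Binding that withstands unfolding but falls with digestion implicates glycans.
3. Because the required sugars may be processed ones, test antigen from GnTI-deficient cells after verifying its lower mass. Weaker binding indicates a need for processing.
4. Because any site could contribute, remove every N-linked site individually from each binding domain, including sites with complex glycans. Calculate R = mutant area under the titration curve / wild-type area. Values well below one mark candidates, while values above one may reflect lost shielding. Check candidates' glycan classes by site-specific mass spectrometry.
5. Because R describes only that fragment, repeat candidate mutations singly and together in the complete antigen, and also delete the region. Unchanged binding means that the lead was incidental or that other sites compensate.

Step 5 decides the order. Choose the smallest set of mutations that brings the complete antigen to background while preserving control antibody binding.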